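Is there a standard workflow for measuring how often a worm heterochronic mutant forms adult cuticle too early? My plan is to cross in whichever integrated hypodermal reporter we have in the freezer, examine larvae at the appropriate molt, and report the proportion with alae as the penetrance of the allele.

Best answer: Score the mutant with and without that exact reporter, side by side. Use DIC on at least 20 well-fed, stage-matched animals each, and compare any-alae and complete-alae proportions by Fisher's exact test. If they differ, report the unmarked values.

A multicopy marker can hide what you are measuring. In lin-42 nulls, early alae nearly vanish with scm::gfp and mostly disappear with mlt-10::gfp, yet persist with elt-5::his-24::mCherry. Whether other timing mutants respond similarly is unknown, so each pairing needs testing.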